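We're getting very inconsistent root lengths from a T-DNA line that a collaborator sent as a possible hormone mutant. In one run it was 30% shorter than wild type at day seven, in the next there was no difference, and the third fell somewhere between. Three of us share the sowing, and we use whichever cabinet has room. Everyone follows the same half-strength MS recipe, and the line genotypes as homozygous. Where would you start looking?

Start with the cabinets, since differences in light and temperature can expose or hide a hormone phenotype. Match your three runs to cabinet and sower, then check these in order.

1. Split one person's sowing across the cabinets, with both genotypes on every plate and three plates per cabinet. Record temperature, light and day length.
2. Mark root tips on day three and measure subsequent growth, because late germination mimics slow growth. If that explains it, bulk both genotypes together.
3. Compare sucrose, agar, plate angle and tape between sowers. Parafilm traps ethylene, so use micropore. Ask whether anyone starts plates in darkness, since three dark days before continuous light can expose a weak auxin defect, especially on vertical plates.

If one cabinet or routine reliably gives the difference, use it and investigate why. If variation persists, the insertion may be silencing or a second mutation segregating, so check transcript levels and test another allele.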